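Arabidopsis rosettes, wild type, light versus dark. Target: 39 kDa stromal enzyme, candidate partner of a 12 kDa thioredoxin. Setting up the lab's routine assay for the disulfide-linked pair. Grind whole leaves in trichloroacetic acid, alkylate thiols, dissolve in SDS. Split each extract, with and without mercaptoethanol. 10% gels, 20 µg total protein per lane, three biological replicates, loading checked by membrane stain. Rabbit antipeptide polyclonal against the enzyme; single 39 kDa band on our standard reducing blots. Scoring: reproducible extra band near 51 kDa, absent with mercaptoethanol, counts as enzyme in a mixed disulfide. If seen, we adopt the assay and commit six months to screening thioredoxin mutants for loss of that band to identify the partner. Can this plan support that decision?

The blot registers antibody binding to whatever reaches the membrane and stays accessible at a given position. I need to know both what could produce a 51 kDa band and what could hide one.

Acid quenching followed by alkylation should limit disulfide exchange during extraction, and the mercaptoethanol split tests for a reducible linkage. The arithmetic of 39 plus 12 is reasonable. But what else runs there? In whole leaf extract, the Rubisco large subunit sits at about 50 to 55 kDa, and it should make up several micrograms of my 20 µg. On a 10% gel, that is a broad, overloaded band right on the expected position.

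My target is probably scarce, since a wild-type thioredoxin resolves its mixed disulfides quickly. Rubisco could displace it and compete with it for membrane binding, so a real adduct might give nothing. Rubisco can also pick up antibody nonspecifically. The clean reducing blots argue against that, but they don't cover alkylated, unreduced material, where its binding and migration may differ. They also can't reveal masking, because no adduct survives in those lanes. Replicates would repeat either artefact, and the membrane stain would only confirm equal amounts of the interfering protein.

Suppose I do see a band and it really contains the enzyme. Its size still fits any partner of roughly 12 kDa. Its intensity could also vary with Rubisco content in the mutants, while redundant thioredoxins of similar size could keep it present when the true partner is gone. Six months of scoring band loss would be hard to interpret.

So the plan can't support that commitment as written. I will first separate the enzyme from Rubisco by immunoprecipitating the alkylated extract after diluting the SDS, using covalently coupled antibody to limit IgG contamination. I will start the screen only if the reducible band appears there and mass spectrometry finds both the enzyme and a thioredoxin in it.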